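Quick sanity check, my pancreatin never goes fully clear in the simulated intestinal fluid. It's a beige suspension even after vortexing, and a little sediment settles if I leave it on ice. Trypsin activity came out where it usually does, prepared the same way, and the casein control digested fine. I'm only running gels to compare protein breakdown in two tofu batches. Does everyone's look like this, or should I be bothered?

Yes, that's what pancreatin normally looks like, and you needn't be bothered. It's a crude pancreas extract containing insoluble material, so it stays beige and cloudy and settles on standing. With your usual trypsin activity and a good casein control, you can go ahead with the tofu.

Keep preparing it the same way, fresh and on ice, and swirl just before each addition so every tube gets the same dose. I wouldn't start spinning or filtering it midway through the comparison, as that can change the activity and you'd need to assay it again.

A few things will make the gels easier to compare:

1. Run an enzyme blank with water in place of tofu. Pancreatin contributes plenty of bands, particularly around 23 to 55 kDa, which overlap the soy glycinin subunits. Include an undigested lane for each batch too.

2. Start with equal amounts of protein and break up both tofus the same way, since water content and particle size can masquerade as differences in digestibility. Then load equal volumes of digest.

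3. Stop the enzymes as soon as you sample, with about 5 mM Pefabloc or five minutes in boiling water. Proteases can keep working in SDS sample buffer as it warms, so put those tubes straight into a hot block.

4. Sample early, for example at 0, 5, 15, 30 and 120 minutes of the intestinal phase, because both batches may look fully digested by the end.

5. Use the whole digest, or run both pellet and supernatant, so that undigested curd isn't mistaken for protein that has broken down. Spin briefly after heating in reducing sample buffer to keep debris from streaking the lanes.

A 4 to 20% gradient gel is a good starting point, with both batches side by side. Tris-tricine is better if you care about fragments below about 10 kDa, and an OPA assay will put a number on any difference too subtle to see.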